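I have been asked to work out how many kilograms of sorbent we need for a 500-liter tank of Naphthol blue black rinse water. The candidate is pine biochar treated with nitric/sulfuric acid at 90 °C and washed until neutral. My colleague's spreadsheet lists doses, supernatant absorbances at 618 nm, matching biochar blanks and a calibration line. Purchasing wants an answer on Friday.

My estimate will rest on uptake per gram, which assumes that lost absorbance means lost dye. With such harsh oxidation, I cannot assume that. Washed char may still give off fragments that seem to bind dye in solution and push its maximum up by around 35 nm. The blanks account only for the fragments' own absorbance. I could overestimate uptake and order too little.

I don't know whether our pine char behaves this way, since the evidence covers few materials. I'll repeat the doses at the tank's pH and collect whole spectra of the supernatants, dye-free leachates and dye control. After subtracting each leachate, I need the same peak position and shape as the control, within replicate variation. I'll also check that dye spiked into clarified leachate follows our calibration.

If everything agrees, uptake is (C0 − Cf)V/m, using control and residual concentrations, liquid volume and char mass. If the peak moves, I'll give purchasing neither a removal percentage nor a mass until we validate another measurement, such as extracting dye from the solid.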